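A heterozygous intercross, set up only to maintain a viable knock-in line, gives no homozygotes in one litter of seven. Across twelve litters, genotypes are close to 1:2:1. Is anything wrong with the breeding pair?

No, nothing is wrong. Each pup has a three in four chance of not being homozygous, so a litter of seven has none about 13% of the time. Over twelve litters of that size you'd expect one or two like this, and your overall 1:2:1 ratio shows that homozygotes are being produced and surviving normally.

Keep the pair going, with no need to regenotype. Replace them on your usual schedule, typically at around seven to nine months old or when litters become smaller or less frequent, and keep a few heterozygotes from recent litters as the next breeders.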